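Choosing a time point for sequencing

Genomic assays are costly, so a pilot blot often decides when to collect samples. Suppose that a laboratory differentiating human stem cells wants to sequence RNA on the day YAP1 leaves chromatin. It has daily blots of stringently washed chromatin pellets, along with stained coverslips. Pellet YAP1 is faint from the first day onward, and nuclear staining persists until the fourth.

Choosing day one risks mistaking extraction loss for biology. Conventional fractionation can follow nuclear exit, but stringent washing may dislodge YAP1 that was still bound.

Repeat the series, first crosslinking intact cells for 30 minutes in 1 mM DSP. Quench with Tris, remove actin and other background with 6 M guanidine, wash, and release the retained YAP1 by heating with DTT. Schedule sequencing around the decline in this signal. Because laboratories see differing losses for unclear reasons, check the curve against uncrosslinked samples and immunofluorescence before committing.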